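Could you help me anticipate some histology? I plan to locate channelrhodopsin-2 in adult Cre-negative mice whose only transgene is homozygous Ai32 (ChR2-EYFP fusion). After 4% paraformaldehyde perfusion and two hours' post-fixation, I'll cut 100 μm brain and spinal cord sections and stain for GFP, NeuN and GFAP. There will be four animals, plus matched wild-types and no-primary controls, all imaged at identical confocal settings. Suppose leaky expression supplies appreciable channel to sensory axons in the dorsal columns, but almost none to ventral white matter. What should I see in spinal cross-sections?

Since EYFP is fused to the channel, I expect anti-GFP staining to follow ChR2 into axonal membranes, so the tag should report where the channel actually is.

What else differs between the regions I'm comparing? Dorsal and ventral white matter differ in axon calibre and myelin packing, so their autofluorescence and light scattering needn't cancel. However, the matched wild-types share that anatomy and reveal both autofluorescence and nonspecific antibody binding in each tract. Only a very faint signal would be lost against that background, and here expression is appreciable.

Antibody may also penetrate 100 μm of myelinated tissue unevenly. That could dim the section's centre, but cut axons are exposed at both faces, so imaging at matched shallow depths in permeabilised sections should preserve the contrast.

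I should therefore see GFP-positive dorsal columns in the Ai32 mice, resolving into puncta or small rings of transversely cut axons, with ventral white matter near wild-type background. The gracile and, at upper levels, cuneate fasciculi should carry the signal, possibly with labelled dorsal roots and collaterals entering grey matter. The profiles should be distinct from GFAP-positive processes and need no accompanying NeuN-positive somata, since the parent cell bodies lie in dorsal root ganglia. Wild-types should lack this pattern, while no-primary Ai32 sections may retain some native EYFP fluorescence.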